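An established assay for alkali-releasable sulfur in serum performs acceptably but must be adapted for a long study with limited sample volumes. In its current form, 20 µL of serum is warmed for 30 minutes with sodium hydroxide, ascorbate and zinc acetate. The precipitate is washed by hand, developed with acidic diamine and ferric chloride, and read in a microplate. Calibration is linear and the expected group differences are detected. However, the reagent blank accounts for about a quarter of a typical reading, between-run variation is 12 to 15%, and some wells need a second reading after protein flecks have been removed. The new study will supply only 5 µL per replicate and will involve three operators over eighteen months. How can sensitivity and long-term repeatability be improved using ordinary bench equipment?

Scale the whole reaction down fourfold and reduce the blank. Simply putting 5 µL into the present volumes would raise the blank from a quarter to nearly 60% of the reading. Keep the alkali concentration, temperature and 30 minute incubation, since harsher digestion changes which sulfur is measured.

Digest in capped PCR tubes, ideally under a heated lid. Develop in about 50 to 70 µL and read near 670 nm in half-area or 384-well plates to preserve path length. Pipetting 20 µL of a fourfold serum dilution improves precision, provided the extra water is subtracted from the reagents.

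To locate the blank, compare water, color reagents alone and the full procedure. High water readings indicate plate background, which can be subtracted. Color from the reagents alone calls for fresh diamine, while a rise after digestion calls for replacing the ascorbate, alkali and zinc in turn.

Also run pooled serum, blanks and standards without ascorbate, at matched pH. Alkali releases sulfide without a reductant, and ascorbate can lower the yield in hot digests, though it may make little difference with gentle warming. If signal and precision hold or improve, drop this unstable reagent. Otherwise, prepare it daily.

Hand washing is the likeliest source of operator variation. Fix the spin, wash number and residual volume, leaving a little liquid rather than risking the pellet. Try about 0.12 M SDS in the digest to keep protein out of the pellet. Add the acidic diamine and iron in immediate succession and recap, because hydrogen sulfide escapes readily. After a fixed development time, spin every tube and transfer the clear supernatant, which should end the rereading. Subtracting a reading at 800 nm helps correct residual haze.

For long-term control, freeze single-use aliquots of low and high serum pools at −80 °C, enough for the study plus half again, and chart them on every plate. Carry freshly diluted, standardized sulfide through the procedure, and overlap reagent lots. Keep each participant's samples together and balance groups across plates and operators.

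Before starting, compare both formats on 20 to 30 sera and have all three operators run the pools on several days, aiming for between-run variation below 10%. If sensitivity remains inadequate, try reading methylene blue fluorescence, provided the reader works in the far red.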